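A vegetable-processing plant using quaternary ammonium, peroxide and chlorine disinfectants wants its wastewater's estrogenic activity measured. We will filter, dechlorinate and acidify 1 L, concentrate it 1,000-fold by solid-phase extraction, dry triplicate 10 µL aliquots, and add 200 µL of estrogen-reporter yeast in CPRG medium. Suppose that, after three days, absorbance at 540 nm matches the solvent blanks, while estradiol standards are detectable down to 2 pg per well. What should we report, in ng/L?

Consider what the yeast meets when you add it. Each well holds the extract of 10 mL of wastewater in 200 µL, making retained substances up to 50 times stronger than in the original water. Chlorine has been quenched and peroxide should mostly pass through the cartridge, but quaternary ammonium compounds can be retained, eluted and left behind on drying.

Even 1 mg/L in the wastewater could become roughly 50 mg/L in the well, while a few to tens of mg/L can inhibit or kill yeast. Membranes would be damaged within minutes to hours, before the cells could make much reporter enzyme. The well would stay yellow whether or not estrogens were present. Your standards contain no extract, so they cannot reveal this, and absorbance at 540 nm alone mixes colour with turbidity.

The arithmetic gives 2 pg per 10 mL, or 0.2 ng/L estradiol equivalents, but you should not report "<0.2 ng/L" yet. Report "not determinable, inhibition not excluded". Check growth at about 620 nm and run extract dilutions with and without an estradiol spike, adding a cation-exchange cleanup if needed. Base the limit on the least diluted extract with normal growth and spike recovery. For example, a negative result at a hundredfold dilution supports only <20 ng/L.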